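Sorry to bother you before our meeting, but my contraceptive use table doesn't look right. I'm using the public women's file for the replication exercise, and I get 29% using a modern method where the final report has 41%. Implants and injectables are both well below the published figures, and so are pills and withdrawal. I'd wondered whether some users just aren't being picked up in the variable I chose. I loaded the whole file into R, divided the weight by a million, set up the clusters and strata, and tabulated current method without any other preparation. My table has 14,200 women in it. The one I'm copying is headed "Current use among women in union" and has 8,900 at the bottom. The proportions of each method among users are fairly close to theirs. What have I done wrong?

You have tabulated all women, while the published table covers only women in union, which is why you have 14,200 against their 8,900. Women outside a union generally use contraception less, so including them pulls every method down while leaving the mix among users much the same. That also suggests your variable is picking up users properly.

Keep your weights, clusters and strata, and subset the design object so that the standard errors stay correct. Assuming this is a standard DHS file, v502 equal to 1 identifies women currently married or living with a partner, and v313 equal to 3 identifies modern method use. With the survey package and your design called des, run des_union <- subset(des, v502 == 1), followed by svymean(~I(v313 == 3), des_union, na.rm = TRUE). For the individual methods, use svymean(~factor(v312), des_union, na.rm = TRUE). If your import turned the codes into text labels, use those labels instead.

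Check the denominator first with sum(weights(des_union)). It should come to about 8,900, and modern use should then be about 41%. The report's total is normally weighted, so your raw row count may differ a little.

If the total is still off, check that you included cohabiting women, left out formerly married women and matched the table's age range. If the total matches but the percentage is slightly out, read the table's footnotes for which methods count as modern, particularly lactational amenorrhoea and the standard days method, and make sure nonusers remain in the denominator.

It is an easy thing to miss, and no bother. For each new table, match the population in the heading and the total at the bottom before looking at the percentages. Bring both versions to our meeting, since your 29% is a useful estimate for all women, and the report may have an all-women figure to check it against.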